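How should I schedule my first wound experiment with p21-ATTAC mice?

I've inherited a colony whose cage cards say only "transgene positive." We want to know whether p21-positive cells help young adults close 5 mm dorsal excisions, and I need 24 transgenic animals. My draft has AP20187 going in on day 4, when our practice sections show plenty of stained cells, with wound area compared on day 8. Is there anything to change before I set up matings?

Best answer: Use homozygotes and inject shortly before wounding. A single dose can delay closure in homozygotes yet do nothing detectable in heterozygotes, probably because one copy makes too little caspase. Also, skin holds p21 mRNA ready and produces the protein within about 1.5–3 hours of injury. By day 4, positive cells are plentiful, but their main contribution has probably passed.

1. Determine each breeder's zygosity, which a positive PCR band cannot reveal. Run genomic qPCR and calculate ΔCt as transgene Ct minus reference gene Ct. Subtract a known heterozygote's ΔCt to get ΔΔCt. Homozygotes give a 2^(−ΔΔCt) near two.

2. Breed homozygotes for drug and vehicle alike. For 24, expect to need 96 pups from two heterozygous parents, 48 from homozygote-by-heterozygote pairs, or 24 from homozygous pairs. Matings to wild type give none.

3. Give 2 mg/kg AP20187 shortly before excision. Include drug-treated wild types to reveal effects of the drug itself, and dose a separate cohort on day 3 to test timing.

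4. Photograph daily and divide each area by its day 0 value. Make days 1–3 your primary comparison, and measure epidermal tongue length in early sections.

5. Stain for p21 protein at about 24 hours, since even unwounded skin has the mRNA. Score dermis and epidermis separately, because surviving keratinocytes can mask dermal losses. Credit any effect only to populations that were depleted.

6. Confirm by another route, such as the p21 inhibitor UC2288 at 10 mg/kg on days 0–2 versus days 3–5.

Results from other labs are mixed, and support for the copy-number effect is limited, so let your own depletion counts decide. Heterozygotes might respond to higher or repeated doses, and the timing may differ for aged skin, chronic wounds or p16-positive cells.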